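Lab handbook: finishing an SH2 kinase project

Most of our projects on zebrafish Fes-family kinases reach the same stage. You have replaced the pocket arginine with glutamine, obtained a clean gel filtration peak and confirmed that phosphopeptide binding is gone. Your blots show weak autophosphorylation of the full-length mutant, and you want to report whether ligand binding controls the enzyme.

1. Identify the SH2 residues touching the kinase domain in an active-state model. A folded mutant can still be altered here, and gel filtration will miss it.
2. Make ¹⁵N-labelled wild-type and mutant SH2 domains. Add ¹³C labelling if you need assignments to link peaks to residues.
3. Collect both ¹H-¹⁵N HSQC spectra without peptide. This matters most, because it exposes what the mutation does by itself. Match pH, salt, temperature and concentration, which also move peaks.
4. Calculate Δδ = √[ΔδH² + (0.14 × ΔδN)²] per residue, since good dispersion shows only folding. Flag missing peaks and shifts about two standard deviations above the quiet majority.
5. Locate the flags on your model. If they stay in the pocket, a selective binding defect is supported. If they reach the interface, screen other substitutions, because your blot has two possible explanations.
6. When the interface shifts, write that activity needs an intact pocket, which appears coupled to the interface. Claim no more, since removing a charge can move peaks without weakening a contact.

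We check each mutant because the precedent is only a single substitution in Fes.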